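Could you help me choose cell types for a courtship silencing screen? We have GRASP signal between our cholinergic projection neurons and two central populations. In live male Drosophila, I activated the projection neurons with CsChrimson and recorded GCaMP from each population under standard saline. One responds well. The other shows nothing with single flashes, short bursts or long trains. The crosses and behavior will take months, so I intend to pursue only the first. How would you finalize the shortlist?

Dropping the second population now could remove a real branch of the circuit from your screen. Inhibition in a living fly can suppress the entire calcium response across stimulation patterns. Your responding population shows that the light works, but it cannot tell you whether the other is being inhibited. Do the following before setting up crosses.

1. Image the silent population's dendrites at the GRASP site. Analyze axons separately, since they may give an unclear answer. Keep to males of one mating state.

2. In carbogenated saline, deliver four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart.

3. Apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, and repeat with the drugs present. This is the decisive step. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors.

4. Also test the mixture with 300 µM picrotoxin, which may enlarge a response. Save tetrodotoxin and excitatory antagonists until there is something to block.

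5. Give the same drugs to flies lacking retinal or the CsChrimson driver, and to flies lacking the contact if you have them. Even unconnected cells become spontaneously active, so accept only stimulus-locked signals.

6. Compute ΔF/F = (F − F0)/F0, where F0 is the mean from 10 s to 0.2 s before onset. Integrate from onset to 1 s after offset, relative to the last prestimulus second.

7. Average within flies, use roughly 10-20 per group, and compare groups by Mann-Whitney tests with Holm correction. Report the saline results too.

If a response emerges that controls lack, shortlist the population. You would have evidence for a suppressed pathway, without having shown that it is monosynaptic, where inhibition acts or whether internal state gates it. Continued silence leaves the candidate unresolved, especially as these doses rest on a single connection.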